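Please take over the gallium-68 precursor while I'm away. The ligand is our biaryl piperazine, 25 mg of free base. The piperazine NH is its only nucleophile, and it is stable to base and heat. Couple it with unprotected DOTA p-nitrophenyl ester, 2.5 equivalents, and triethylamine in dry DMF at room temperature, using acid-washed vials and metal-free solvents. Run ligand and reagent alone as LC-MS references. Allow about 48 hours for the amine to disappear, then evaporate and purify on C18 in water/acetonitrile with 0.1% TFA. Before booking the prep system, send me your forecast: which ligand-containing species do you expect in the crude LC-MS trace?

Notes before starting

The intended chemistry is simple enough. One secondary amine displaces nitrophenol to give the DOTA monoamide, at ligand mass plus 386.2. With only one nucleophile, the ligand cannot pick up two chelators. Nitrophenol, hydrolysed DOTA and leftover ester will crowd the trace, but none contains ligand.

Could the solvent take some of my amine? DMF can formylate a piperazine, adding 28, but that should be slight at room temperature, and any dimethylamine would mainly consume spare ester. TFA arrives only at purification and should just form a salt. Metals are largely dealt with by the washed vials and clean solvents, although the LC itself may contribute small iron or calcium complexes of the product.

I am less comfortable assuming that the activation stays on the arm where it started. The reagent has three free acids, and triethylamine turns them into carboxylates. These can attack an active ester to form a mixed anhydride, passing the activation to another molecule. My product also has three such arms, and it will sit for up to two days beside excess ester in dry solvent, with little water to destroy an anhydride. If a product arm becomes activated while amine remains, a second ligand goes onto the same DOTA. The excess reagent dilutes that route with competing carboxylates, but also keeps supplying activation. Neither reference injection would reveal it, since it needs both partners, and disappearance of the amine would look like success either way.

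Is a second ligand the only thing those arms could end up carrying, given that the amine runs out while ester remains? I can't settle that on paper. Experimental evidence on this reagent, though limited, shows that the conjugate can bear one to three extra p-nitrophenyl groups, by an uncertain route, and that heat removes them.

I will therefore forecast the monoamide at plus 386.2, possibly some bisamide, and a potentially substantial later-eluting series spaced by 121.0 above the product, or 60.5 for doubly charged ions. Purifying at once would discard that recoverable material. If the crude shows the series, I will heat the reaction at 70 °C for 3 hours before evaporation, then check by LC-MS that it has collapsed into the product peak.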